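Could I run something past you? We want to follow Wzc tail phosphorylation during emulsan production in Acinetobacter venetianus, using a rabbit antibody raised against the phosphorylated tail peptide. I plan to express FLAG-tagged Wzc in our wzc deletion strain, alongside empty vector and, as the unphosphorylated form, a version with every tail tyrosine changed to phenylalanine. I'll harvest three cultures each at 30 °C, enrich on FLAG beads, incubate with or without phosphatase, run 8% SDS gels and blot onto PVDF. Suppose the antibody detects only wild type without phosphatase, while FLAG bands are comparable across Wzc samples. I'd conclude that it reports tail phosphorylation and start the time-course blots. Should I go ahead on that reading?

An antibody raised against a phosphopeptide could recognize the unmodified tail, phosphotyrosine elsewhere on Wzc, or another protein that accompanies it through enrichment. Each possibility predicts a different pattern in these lanes.

The phenylalanine mutant alone would be ambiguous, because removing the tyrosine hydroxyls could destroy an epitope whether or not it carried phosphate. However, phosphatase-treated wild type keeps its tyrosines and also loses the signal, so binding to the unmodified tail is unlikely. Conversely, phosphatase alone would not locate the phosphate, but the mutant ties the signal to the tail. An indirect effect on another Wzc site remains conceivable, though it is a strained explanation for an antibody raised against that very tail.

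The signal could also vanish because the protein was lost. Wzc is a membrane protein that might extract poorly, aggregate, detach from the beads or be degraded during incubation. Comparable FLAG bands argue against all of these. Protease in the phosphatase could clip the tail while sparing an amino-terminal tag, but that would require nearly complete cleavage without an evident band shift. Empty vector excludes a protein that binds the beads independently, and a Wzc partner would have to both migrate with Wzc and depend on its tail tyrosines.

Phosphate could be removed by the cells' own Wzb after lysis, but the positive untreated sample shows that a detectable amount survives this handling. The tail also carries several tyrosines, so the antibody may favor certain phosphorylation patterns. That would limit a claim about absolute occupancy or individual sites, neither of which is being made.

Go ahead with the time-course blots as planned. The two negative controls cover each other's main weaknesses, and the FLAG bands account for the protein. The risk of misreading is low, and it is very likely that the antibody reports Wzc tail phosphorylation.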